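"The network fired more under S0859, so bicarbonate transporters must restrain it." That sounds reasonable, since the drug inhibits those transporters. But at a working dose it can also shut down GABA-A receptors, the main brake in mature circuits. Vehicle and washout controls would look perfectly reassuring.

Now take cycloheximide. By halting protein synthesis, it lets amino acids accumulate and stimulate the growth regulator mTORC1. It also prevents replacement of a short-lived mTORC1 inhibitor, possibly adding to the activation. The mechanisms differ, but each treatment has two routes to the measurement, and the experimenter has only one in mind.

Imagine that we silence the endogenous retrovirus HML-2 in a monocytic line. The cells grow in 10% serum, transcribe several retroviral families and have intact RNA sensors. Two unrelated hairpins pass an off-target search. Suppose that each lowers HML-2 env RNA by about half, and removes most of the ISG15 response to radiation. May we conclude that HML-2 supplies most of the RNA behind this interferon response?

Once again we are naming a cause after the tool's intended target, although anything else that the tool lowers is folded into the result. Our intended route runs through HML-2, and the second runs through the other families. If they decline too, HML-2 might start the effect while supplying little of the active RNA. Nor does the second hairpin settle it, just as a second translation inhibitor would still stop protein replacement.

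Knocking down HML-2 can lower distant families that no search would flag. This rests on one cell line, and the explanation is unproven, but less retroviral RNA may mean less interferon or NF-κB activity at other retroviral promoters. So measure about five other expressed families, however dissimilar, with each hairpin, both at rest and after radiation. Calculate what remains as 2^(−ΔΔCt). If the confidence intervals exclude meaningful drops, claim specificity among those families. If the families fall, conclude that targeting HML-2 reduced several families and weakened the response.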